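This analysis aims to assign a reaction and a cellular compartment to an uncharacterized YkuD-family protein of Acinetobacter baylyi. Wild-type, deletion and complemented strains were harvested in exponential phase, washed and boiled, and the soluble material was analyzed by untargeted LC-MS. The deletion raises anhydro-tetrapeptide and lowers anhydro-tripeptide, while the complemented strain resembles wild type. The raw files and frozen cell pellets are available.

The assignment should rest on precursors, wall composition and an import block. Soluble fragments inherit their stems from the wall, so losing either a periplasmic L,D-transpeptidase or a cytoplasmic L,D-carboxypeptidase could explain the shift. Complementation cannot separate them.

1. We will quantify UDP-MurNAc-tetrapeptide and UDP-MurNAc-pentapeptide in the existing files. Abundant tetrapeptide precursor with reduced pentapeptide will support a carboxypeptidase, because Mpl attaches untrimmed peptides to UDP-MurNAc.

2. We will profile muramidase-digested sacculi. Loss of 3-3 cross-links, tripeptides and glycine-exchanged stems will support a transpeptidase.

3. We will delete ampG in wild type and mutant, then analyze cells and supernatant. An anhydro-tetrapeptide difference that disappears will indicate cytoplasmic action, while one that persists will suggest action before import.

We will confirm location by signal-peptide prediction and an intact, functional fluorescent fusion, and assay purified protein beside a known carboxypeptidase. These expectations derive from one species, and redundant enzymes or an Mpl that rejects tetrapeptides could alter them. If the tests conflict, we will leave reaction and compartment unresolved.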